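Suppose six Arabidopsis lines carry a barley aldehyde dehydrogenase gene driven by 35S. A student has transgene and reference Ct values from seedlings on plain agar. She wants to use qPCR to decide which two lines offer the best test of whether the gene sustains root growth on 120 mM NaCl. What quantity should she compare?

Transcript abundance settles at synthesis rate divided by decay constant, and salt can change either, even under 35S. Abundance on plain agar therefore does not fix abundance on salt, where an unnoticed loss could conceal protection.

Since each PCR cycle roughly doubles the product, normalized abundance is proportional to 2^−ΔCt, where ΔCt = Ct(transgene) − mean Ct(salt-stable references). Dividing treated by untreated abundance gives retention = 2^−(ΔCt salt − ΔCt plain).

She should thus measure three independent pools per line on each medium, at the assay's stage and timing, select the two lowest ΔCt values on salt, and report retention.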